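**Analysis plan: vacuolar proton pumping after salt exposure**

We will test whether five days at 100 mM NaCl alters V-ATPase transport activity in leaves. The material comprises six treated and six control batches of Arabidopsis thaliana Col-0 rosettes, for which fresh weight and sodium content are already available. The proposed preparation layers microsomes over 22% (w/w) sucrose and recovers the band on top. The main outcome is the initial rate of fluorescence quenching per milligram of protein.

A light sucrose cut loses tonoplast when the membrane is denser than the layer. That is a concern in Salicornia bigelovii shoots, with an estimated density of 1.11–1.13 g/mL, and in similar succulent halophytes whose membranes have not been located. Our plant is Arabidopsis, for which the light cut is established. We will use it as proposed, without a preliminary continuous gradient.

All batches will receive the same buffers, and treated and control samples will be processed together. After two hours at 100,000 × g and 4°C, the band above the sucrose will be collected, diluted, pelleted and resuspended. No carbonate or urea will be used. Routine marker blots will document tonoplast enrichment and contamination, and ammonium reversal will confirm that quenching reflects a proton gradient.

We will subtract the rate with bafilomycin from the rate without it, normalize to protein and average technical replicates. Batches will be the experimental units in a Welch's t-test, and we will report the treatment difference with its 95% confidence interval.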